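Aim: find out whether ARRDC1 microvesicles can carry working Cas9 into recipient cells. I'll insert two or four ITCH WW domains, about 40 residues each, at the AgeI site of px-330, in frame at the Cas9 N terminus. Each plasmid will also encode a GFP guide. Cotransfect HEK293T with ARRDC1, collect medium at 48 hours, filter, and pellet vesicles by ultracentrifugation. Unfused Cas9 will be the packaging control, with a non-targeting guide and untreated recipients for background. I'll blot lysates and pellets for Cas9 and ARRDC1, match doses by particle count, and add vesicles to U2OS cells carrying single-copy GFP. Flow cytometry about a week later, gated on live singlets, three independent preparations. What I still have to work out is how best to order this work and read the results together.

I'm treating GFP loss as the product of packaging, delivery and cutting, so unfused Cas9 is a fair comparator only if the fusions cut similarly. Could the WW domains spoil that? They add roughly 80 or 160 residues to a protein of about 1,400 that generally tolerates N-terminal fusions, so a loss severe enough to hide delivery seems unlikely. Expression could differ, though, and I'd confirm that translation starts upstream of the WW insert.

I also wonder about plasmid carryover, since each plasmid encodes a complete editor. Unfused Cas9 should carry over similarly, so DNA is unlikely to create a large WW-specific advantage, although it could give background editing. Equal particle counts won't mean equal Cas9, but that difference is the packaging effect I want to measure.

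I'd therefore sequence the constructs and first transfect them directly into the reporter cells at subsaturating doses, expecting comparable GFP loss. Next I'd compare pellet-to-lysate Cas9 ratios, with and without added ARRDC1, checking that ARRDC1 per particle is similar across the cotransfected preparations. Then I'd transfer DNase-treated vesicles and confirm GFP loss by sequencing for indels.

Active fusions, ARRDC1-dependent enrichment and guide-dependent editing above unfused Cas9 would together support delivery of working Cas9. Enrichment without editing would point me to dose, guide loading or entry into the recipient cytosol, while no enrichment would point to packaging. Equal editing with unfused Cas9, despite little of it in the pellet, would send me back to carryover.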